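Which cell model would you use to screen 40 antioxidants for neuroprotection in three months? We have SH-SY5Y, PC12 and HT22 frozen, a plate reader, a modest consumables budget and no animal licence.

I'd use HT22 challenged with glutamate. They're cheap, grow fast, need no differentiation and die through glutathione depletion, which gives antioxidants a large rescue window.

Seed 3,000 to 5,000 cells per well in 96-well plates in DMEM with 10% FBS. The next day, titrate glutamate from 1 to 10 mM and choose a dose leaving 20 to 30% viability at 24 hours. Keep density and serum lot fixed, since both shift sensitivity. Screen at 1, 3, 10 and 30 µM in three independent runs, with 1 µM ferrostatin-1 as the positive control and compound-only wells for toxicity. Read with resazurin after a medium change, because antioxidants can reduce the dye.

Allow three weeks for setup, four for screening and the rest for dose responses and confirmation by LDH. This model favours ferroptosis inhibitors, so test your best five in human SH-SY5Y, differentiated for six days with 10 µM retinoic acid, against peroxide or 6-hydroxydopamine. Avoid high-pyruvate medium for that challenge, as pyruvate scavenges peroxide. Low-serum DMEM can hide some compounds' protection against peroxide in SH-SY5Y, so before dropping a hit, retest in cells moved a day earlier into serum-free Neurobasal-A with 0.4% antioxidant-free B27, retitrating the peroxide.

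Start with SH-SY5Y instead if the project is about Parkinson's disease. PC12 are only worth the NGF and coating if neurite outgrowth matters to you.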